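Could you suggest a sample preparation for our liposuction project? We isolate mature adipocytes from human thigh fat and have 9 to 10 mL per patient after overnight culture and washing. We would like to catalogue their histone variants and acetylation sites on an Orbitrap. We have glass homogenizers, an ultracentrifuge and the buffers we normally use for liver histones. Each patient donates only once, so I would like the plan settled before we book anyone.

Leave out the nuclear isolation you would use for liver, and homogenize the intact adipocytes in acid. That choice can double or triple your protein. Nuclei are recovered poorly and unevenly from fat cells, whose thin rim of cytoplasm contributes little contamination anyway.

On the day, remove the medium, add 0.33 M H₂SO₄ and immediately apply five Dounce strokes. Centrifuge at 250 × g for 10 minutes, then draw off the oil. Transfer the remaining liquid and pellet together, resuspended, and turn them slowly for 2 hours at 4°C. Ultracentrifuge at 100,000 × g for 60 minutes at 4°C, and bring the supernatant to 25% trichloroacetic acid.

Plan on roughly 100 µg per patient, with histones accounting for about two-thirds of the stain. For a thorough variant catalogue, add chromatography after extraction.

The evidence is narrow, and the best acid volume is unknown. Split your first sample, try one packed-cell volume alongside a larger amount, and immunoblot both against whole cells at equal cell equivalents. Aim to recover nearly all H3 and at least 70% of H2B.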